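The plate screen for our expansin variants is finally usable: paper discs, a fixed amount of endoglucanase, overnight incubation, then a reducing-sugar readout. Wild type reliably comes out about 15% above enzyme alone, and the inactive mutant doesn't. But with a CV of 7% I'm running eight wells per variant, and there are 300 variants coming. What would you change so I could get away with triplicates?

I'd work on widening the 15% window first, by using less endoglucanase and reading earlier. Overnight digestion may let the enzyme-only wells catch up as accessible cellulose runs out. To get the same discrimination from three wells as from eight, you need either a 25% effect at your present CV or a CV near 4% at your present effect, and a little of each would do.

Run one optimisation with the current enzyme dose, a third and a tenth, read at 2, 6 and 18 hours, with and without wild type. If you work at the enzyme's optimum pH, also try a unit either side, since an expansin's effect can be larger away from that optimum, though this may not hold for your endoglucanase. Choose the condition with the largest difference relative to its standard deviation, switching to PAHBAH or BCA if sugar gets too low for DNS. BCA also responds to protein, so it needs matching blanks. Then titrate wild type and screen a little below saturation, with variant concentrations normalised, or better variants will all look alike.

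To locate the noise, put one pooled digest through the readout across a whole plate. If that CV is high, work on transfers and heating, ideally developing the colour in a sealed PCR plate in a thermocycler. If it is only 2 to 3%, look to the digestion. Edge patterns call for better sealing and buffer-filled outer wells, while random scatter suggests the discs or enzyme dispensing. Punch from one paper lot, check for doubled discs and add enzyme from a master mix. For stubborn disc variation, sample each well after a short enzyme-only incubation, then add expansin and use that first reading as its own baseline. A stirred cellulose slurry is the alternative, provided the stimulation survives.

Even then, triplicates will mainly separate dead, roughly normal and much improved variants. Put replicates on separate plates, each with six wild-type and six inactive-mutant wells for normalisation, and retest the best 30 with eight wells and fresh protein. That takes 1,140 variant wells instead of 2,400, and is worth doing even if the assay improves only modestly.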